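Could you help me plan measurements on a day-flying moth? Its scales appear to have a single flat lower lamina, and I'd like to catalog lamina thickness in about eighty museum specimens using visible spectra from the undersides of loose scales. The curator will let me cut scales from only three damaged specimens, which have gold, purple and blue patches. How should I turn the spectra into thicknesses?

Use those three specimens to test the conversion before applying it to eighty. In the butterflies Junonia and Precis, cover scale spectra can run about 60 nm redder than sections predict, so ideal film fits exceed sectioned thickness by roughly 20 nm. Whether moths share this is unsettled, and even the butterfly results vary by lab.

Confirm that your spectrometer and electron microscope both read a reference film correctly. Then collect spectra from uniform patches of each hue, plus a dozen or more section readings spread over at least three scales per patch. Compute reflectance for a film in air, starting with index 1.56 and averaging over your thicknesses and illumination angles. See whether observed peaks and troughs keep landing on one side of the computed ones.

If they scatter closely around them, use ordinary fits. Otherwise, for a steady shift, try an offset fitted on two specimens. It may not prove accurate, and it cannot establish which thickness is real. Catalog the raw spectral estimates, and add section-equivalent values only if the offset improves agreement on the third specimen.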